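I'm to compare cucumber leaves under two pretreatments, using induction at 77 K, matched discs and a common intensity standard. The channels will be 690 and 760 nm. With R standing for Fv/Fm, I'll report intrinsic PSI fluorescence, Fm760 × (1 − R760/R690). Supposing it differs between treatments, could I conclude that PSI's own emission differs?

Two emitters share my long-wavelength channel, and ordinarily a change in either could be pinned on the other. PSII's long tail certainly reaches 760 nm, supplying perhaps 10–20% of Fm. It would inflate a spillover estimate, for which I'd need the Fv/Fm minimum near 750 nm and a fitted PSII share.

But does it survive my subtraction? The expression equals Fm760 − Fv760/R690. Direct PSII light adds some amount x to Fm760, and x × R690 to Fv760. Both terms grow by x, so it cancels, however large it is.

A reproducible difference would therefore indicate changed intrinsic PSI emission, under the method's ordinary assumptions. I'll keep both channels and run the comparison as planned.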